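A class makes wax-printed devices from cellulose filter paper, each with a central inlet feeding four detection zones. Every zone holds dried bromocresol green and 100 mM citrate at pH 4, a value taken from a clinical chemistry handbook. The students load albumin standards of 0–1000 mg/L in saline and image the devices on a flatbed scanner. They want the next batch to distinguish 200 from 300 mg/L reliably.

Question 1. Why is the usual choice, the handbook pH, a poor default here?

It keeps the blank yellow in solution, but can cut the slope on paper two- to threefold. Wax channels and a scanner do not change the fact that the reagents are dried on cellulose, where the wetted zone's pH may differ from the stock's.

Question 2. What should the next batch contain?

The students should start with 2.5 mM dye in 10 mM citrate at pH 5. Keeping 100 mM citrate risks a flatter, curved response. These values have been tested only narrowly, so they need checking on this device.

Question 3. How should the class make the final choice?

They should scan triplicate calibrations at pH 4, 5 and 6 in one session, reading red values 15 minutes after loading. They should weigh slope, linearity around 200–300 mg/L and detection limit (3.3 × intercept SD / |slope|), without rejecting green blanks. They should then vary buffer strength and test spiked real samples, because buffered samples can read falsely high.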